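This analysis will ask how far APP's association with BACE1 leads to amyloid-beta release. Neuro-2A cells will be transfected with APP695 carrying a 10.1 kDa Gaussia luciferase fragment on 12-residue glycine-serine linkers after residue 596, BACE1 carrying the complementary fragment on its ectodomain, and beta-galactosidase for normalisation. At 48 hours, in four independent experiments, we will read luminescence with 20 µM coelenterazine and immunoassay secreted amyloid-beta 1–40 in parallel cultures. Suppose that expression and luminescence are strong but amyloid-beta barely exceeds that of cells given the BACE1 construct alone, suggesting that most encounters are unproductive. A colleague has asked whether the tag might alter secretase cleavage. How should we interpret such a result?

Strong light with little extra amyloid-beta would suggest that APP often meets BACE1 but is seldom processed. That reading requires the reporter to be cleaved like normal APP.

However, BACE1 cuts APP695 between Met596 and Asp597, exactly where the tag is inserted. The enzyme recognises residues on both sides of that bond, and these are now separated by over 100 residues. Flexible linkers cannot restore the site. Cleavage at Asp597 will probably be severely impaired, while cutting upstream or at the alternative Glu11 site would give extended or truncated peptides that a 1–40-specific assay would miss. Binding and complementation could continue, with endogenous APP supplying the baseline amyloid-beta.

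We will therefore compare tagged and untagged APP at matched expression with the same BACE1 construct, measuring amyloid-beta and C99. We will also move the tag away from the cleavage site and confirm normal processing before relating light to release.

Our colleague's concern holds. The result would most likely reflect a reporter with a disrupted beta-cleavage site, and would not show that native encounters are unproductive.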